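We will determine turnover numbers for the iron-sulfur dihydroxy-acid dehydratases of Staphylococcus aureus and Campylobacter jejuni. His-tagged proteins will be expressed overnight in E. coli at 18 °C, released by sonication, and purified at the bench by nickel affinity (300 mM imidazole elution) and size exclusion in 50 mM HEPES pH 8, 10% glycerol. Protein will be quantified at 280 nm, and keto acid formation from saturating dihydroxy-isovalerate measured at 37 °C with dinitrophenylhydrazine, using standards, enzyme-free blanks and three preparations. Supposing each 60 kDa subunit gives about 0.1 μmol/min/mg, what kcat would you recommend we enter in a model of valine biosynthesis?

The arithmetic gives 0.1 μmol/min/mg × 60 mg/μmol = 6 per minute, or 0.1 per second. This equals kcat only if every subunit is active.

The iron-sulfur cluster, however, must survive every step. Overexpression can outstrip cluster assembly, sonication aerates the lysate, and nickel chromatography and size exclusion prolong air exposure while removing released iron. Clusters in this family vary in oxygen tolerance, but the labile ones decay within this working time, and nothing here restores them. Inactive protein still purifies and absorbs at 280 nm, so it stays in the denominator, and three preparations would reproduce the same error.

Active homologues typically turn over at roughly several to tens of times per second. Assay losses are unlikely to explain that gap, provided the required magnesium is present, whereas a few percent cluster occupancy or less readily would.

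The value of 0.1 per second should therefore not be entered as kcat, since it is probably one to two orders of magnitude too low. Each enzyme should be purified anaerobically or reactivated with ferrous iron and reductant, adding sulfide if needed, then assayed with magnesium under oxygen-free conditions and normalised to cluster content. Meanwhile, roughly 10 per second, varied from 1 to 100, is a reasonable, explicitly provisional model value.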